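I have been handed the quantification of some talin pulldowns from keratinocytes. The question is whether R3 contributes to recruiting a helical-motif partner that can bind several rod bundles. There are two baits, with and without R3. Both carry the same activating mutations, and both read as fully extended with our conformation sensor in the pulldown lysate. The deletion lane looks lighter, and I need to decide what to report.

A hasty number taken straight from that lighter lane could mistake less captured talin for less binding. I need the bait blot before I say anything.

Could the reference itself be misleadingly low? That happens when talin starts mostly closed and a deletion exposes enough other bundles to offset the lost site. But both of my baits are already activated and extended under the assay conditions. Removing R3 has no closed state left to release. I therefore expect reduced binding, or little change if the other bundles dominate, and I can analyse this normally.

I will check that partner inputs match and that no bands are saturated. Then I will subtract the tag-only signal, divide by captured talin and compare the constructs across at least three independent experiments. I also want a motif-deleted partner to confirm specificity.

If the decrease survives normalisation, I will report that R3 contributes to binding in activated talin. Any remaining motif-dependent signal would fit with the other bundles still doing their share.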